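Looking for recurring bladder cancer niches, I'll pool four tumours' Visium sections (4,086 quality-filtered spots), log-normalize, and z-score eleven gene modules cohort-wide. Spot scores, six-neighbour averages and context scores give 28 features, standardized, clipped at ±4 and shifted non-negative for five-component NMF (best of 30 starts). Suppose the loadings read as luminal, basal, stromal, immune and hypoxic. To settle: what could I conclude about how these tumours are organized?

My first question is what survives the processing besides local biology. Permeabilization releases RNA, but its efficiency varies with tissue density and section thickness. Log-normalization adjusts totals without restoring undetected genes, so module scores retain some imprint of section quality. Cohort-wide z-scoring then preserves those offsets, along with real differences between patients.

Could that be large enough to define a component? It would have to rival the variation within sections, and for luminal and basal programmes I expect it to, since these distinguish whole bladder tumours. Six-neighbour averaging strengthens the effect by suppressing spot noise while leaving each section's mean intact. With four tumours and five components, the fit could easily spend one component on a luminal patient and another on a basal patient. Stromal, immune and hypoxic scores have a better chance of varying locally in several tumours, although one necrotic specimen could supply most of the hypoxia. Clipping at ±4 leaves these offsets alone, and thirty starts only fit them more reliably.

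I also wonder how much reassurance the labels and maps could offer. The inputs are named biological modules, so recognizable loadings are expected either way. Adjacent spots share neighbours, so some spatial smoothness is built in as well.

I would therefore conclude only that five patterns summarize the chosen modules across the pooled spots. That would not establish recurring niches, and my likeliest reading is that luminal and basal largely reflect tumour identity. I would plot component weights by section, calculate how much variance section explains, and refit each tumour separately. Centring within sections is a useful companion check, though it can make trivial local differences look like shared states. I would call a niche recurrent only if it occupies regions in several tumours, with convincing marker expression and spatial clustering in the unsmoothed scores.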